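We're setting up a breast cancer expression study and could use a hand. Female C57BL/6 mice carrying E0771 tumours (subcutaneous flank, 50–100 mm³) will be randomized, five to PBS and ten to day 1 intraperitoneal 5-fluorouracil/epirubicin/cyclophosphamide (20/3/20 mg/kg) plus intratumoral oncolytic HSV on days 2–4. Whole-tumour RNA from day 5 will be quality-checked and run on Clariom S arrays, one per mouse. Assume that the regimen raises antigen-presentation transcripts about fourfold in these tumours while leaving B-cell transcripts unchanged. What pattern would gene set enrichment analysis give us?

Gene set enrichment analysis asks whether the members of a set gather towards either end of a ranked gene list. A coordinated fourfold rise, about two log2 units, is large relative to ordinary array noise and should place antigen-presentation genes near the top with five control and ten treated tumours.

The flank site differs from the mammary fat pad in its stroma and immune traffic, which could affect how far the response generalises. It cannot change this prediction, however, because the rise is assumed to occur in these very tumours and both groups share the site.

Array normalisation works best on comparable samples with broadly similar expression distributions. Virus-treated tumours may depart from that through necrosis, infiltration and host shutoff. Yet erasing a fourfold change would take a severe distortion, whereas infection is usually patchy and RNA quality is being checked. Some compression of the measured fold change is likely, with little effect on the ranking.

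The interpretation of gene sets also relies on their labels reflecting the cells present. Many B-cell signatures come from purified cells, while a whole tumour is a mixture in which macrophages and dendritic cells express shared genes such as Cd74, H2-Aa and H2-Ab1. A broad B-cell set containing enough of these could score positively without any B-cell change. This affects only overlapping sets and is readily recognised from their leading-edge genes.

The expected pattern is strong positive enrichment of antigen processing and presentation in treated tumours, with a low false discovery rate and a leading edge containing genes such as B2m, Tap1, Psmb8 and the MHC genes. Overlapping interferon and allograft-rejection sets will probably rise too. Sets specific to B cells, built around Cd19, Cd79a, Ms4a1 and Pax5, should show no consistent enrichment in either direction.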